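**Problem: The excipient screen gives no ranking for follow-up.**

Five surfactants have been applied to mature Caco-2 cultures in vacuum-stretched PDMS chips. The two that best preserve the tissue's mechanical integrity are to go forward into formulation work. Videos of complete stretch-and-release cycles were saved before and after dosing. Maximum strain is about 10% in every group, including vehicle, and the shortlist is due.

**Fix:** Fit the recoil after abrupt venting to ε(t) = ε_rest + A·exp(−t/τ_c), omitting any instant jump. PDMS sets maximum strain, but epithelium too soft to affect that can lengthen τ_c by roughly half.

Trypsinize each chip for about an hour, confirm cell loss and remeasure through the same tubing. Favor surfactants that keep τ_c near its predose value, as vehicle should. A drop toward the cell-free value, beyond replicate scatter, indicates damage. This has not worked in every lab, so confirm your ranking by imaging junctions.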